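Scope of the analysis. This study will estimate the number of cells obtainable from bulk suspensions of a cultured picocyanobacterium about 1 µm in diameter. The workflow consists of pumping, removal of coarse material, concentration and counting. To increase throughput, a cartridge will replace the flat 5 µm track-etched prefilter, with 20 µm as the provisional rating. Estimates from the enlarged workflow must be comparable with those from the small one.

The first candidate will instead be 35 µm pleated polypropylene, which recovers about 90% of cultured Synechococcus, as the membrane does. Both spun-bonded and pleated 20 µm cartridges lose a third to a half. If cells are caught within the depth of the fibres, that would explain why the rating offers so little protection. Because other strains and products may vary, we will calculate recovery as final cells divided by input cells, using flow cytometry on three complete runs per prefilter at operating flow and volume. A cartridge clearly below the membrane will be rejected, and a coarser grade evaluated next.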